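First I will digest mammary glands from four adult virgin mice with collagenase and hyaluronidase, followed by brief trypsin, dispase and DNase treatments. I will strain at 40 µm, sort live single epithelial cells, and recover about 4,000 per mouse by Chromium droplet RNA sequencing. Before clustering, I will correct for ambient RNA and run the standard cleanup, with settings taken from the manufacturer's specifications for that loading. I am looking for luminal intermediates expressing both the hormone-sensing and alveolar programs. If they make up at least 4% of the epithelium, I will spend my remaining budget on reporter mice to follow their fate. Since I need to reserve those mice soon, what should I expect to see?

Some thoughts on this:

Adult virgin mammary epithelium usually separates into basal cells, hormone-sensing luminal cells and alveolar progenitors, with relatively few cells between the luminal groups. Ambient RNA can blur that gap, but what remains after correction should be a faint background across clusters, too weak to mimic two full programs. Sampling is no obstacle either, since 4% means about 160 cells per mouse.

Two cells sharing a droplet would mimic an intermediate much better. At your loading, the specified multiplet rate is about 3%. If, for illustration, the luminal types make up 40% and 30% of cells, about a quarter of random pairs will contain one of each, giving under 1% false intermediates.

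That specification assumes cells arrive separately, however. Luminal neighbors are joined by tight junctions, a pair passes easily through a 40 µm strainer, and singlet gates are imperfect. If a tenth of sorted events were attached luminal pairs, about half could be mixed, adding nearly 5%. Even a few percent would create a visible bridge. A doublet filter set to remove 3% would leave much of that excess behind, looking like cells that had passed inspection.

The filter can also err the other way, because it recognizes doublets by their blended expression, which real intermediates share. It would remove about 120 profiles per mouse. In a very clean suspension, only around 80 would be recognizable mixed doublets, so the remaining 40 could come from your intermediates, turning a true 4% into 3%. Both errors are large enough to change your decision.

Expect two distinct luminal populations and a small apparent bridge, with genuine intermediates probably below 4%. I am moderately confident of that, but would not trust the sequencing percentage alone in either direction. Before paying for reporters, stain intact sections for progesterone receptor and ELF5 with a membrane marker, and count individual epithelial nuclei carrying both. Start that now, and commit the money only if those counts support your threshold.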